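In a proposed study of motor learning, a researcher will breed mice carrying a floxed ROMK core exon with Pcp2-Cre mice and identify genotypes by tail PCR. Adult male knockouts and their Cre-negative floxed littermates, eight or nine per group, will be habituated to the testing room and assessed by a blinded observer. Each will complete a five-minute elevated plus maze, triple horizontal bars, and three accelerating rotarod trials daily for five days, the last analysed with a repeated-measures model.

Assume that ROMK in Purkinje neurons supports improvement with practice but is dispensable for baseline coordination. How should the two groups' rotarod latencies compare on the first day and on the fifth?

Pcp2-Cre removes the floxed exon chiefly in Purkinje neurons, while Cre-negative littermates retain functional ROMK. On the accelerating rotarod, the earliest trials mainly measure baseline coordination, and the increase in latency to fall across days measures learning.

Because ROMK is important for renal salt handling, stray deletion in the kidney is worth considering. To impair performance, it would have to affect enough tubular cells to disturb fluid and electrolyte balance. That is unlikely with this driver, and scattered recombination would be covered by the remaining normal cells, so it does not alter the prediction.

On day one, the groups should have similar latencies, especially on the first trial, although a small gap could emerge by the third. By day five, controls should stay on substantially longer than they did initially, whereas knockouts should have improved less and fall sooner than controls. The repeated-measures analysis should reflect this as a genotype-by-day interaction, with comparable horizontal bar performance supporting intact baseline coordination.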